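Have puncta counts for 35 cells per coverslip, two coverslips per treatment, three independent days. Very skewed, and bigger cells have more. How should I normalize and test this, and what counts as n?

Your n is three, the independent days. Cells and coverslips are subsamples that make each day's estimate more precise, so treating 210 cells per treatment as independent would give misleadingly small p-values.

I would divide by cell area, summarize by day and test those summaries:

- For each coverslip, divide total puncta by total cell area and express it per 100 square micrometers. Keep the zeros and the high cells unless there is a technical reason to exclude them.
- Average the two coverslips, giving one value per treatment per day.
- Take logs and run a paired t-test, pairing by day. With more than two treatments, use ANOVA with day as a block, followed by Dunnett's comparisons against control.
- Back-transform the difference and report it as a fold change with a 95% confidence interval.

The skew among cells matters little here, because each value averages 70 of them. Avoid a Wilcoxon test, which cannot reach significance with three pairs, and don't set every control to 1 and then run an unpaired test.

Before dividing, plot count against area for each treatment. If the relationship is roughly proportional, density works. If treatment changes cell size, report area and puncta per cell too, since density can shift through spreading alone.

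When counts aren't proportional to area, or cell numbers are very uneven, a negative binomial mixed model on the raw counts is better. In R's glmmTMB, use count ~ treatment + log(area) + (1|day) + (1|day:treatment) + (1|coverslip), with family nbinom2 and unique coverslip IDs. Its p-values can be optimistic with only three days, so check that it agrees with the simple analysis.

For the figure, show individual cells as faint points colored by day, with the paired daily values on top and negative controls alongside rather than subtracted. Three days will only detect large, consistent effects, so if you need to resolve a modest one, plan five or six days instead of counting more cells.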